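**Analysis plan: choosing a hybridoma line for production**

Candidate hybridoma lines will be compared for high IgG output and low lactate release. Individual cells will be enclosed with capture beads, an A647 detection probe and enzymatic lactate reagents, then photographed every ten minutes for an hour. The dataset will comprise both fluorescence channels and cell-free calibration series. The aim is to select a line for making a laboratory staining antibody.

Live cells and lactate reagents together can eliminate A647 fluorescence inside sealed droplets, leaving IgG unreadable despite good calibration. Evidence is limited to mouse B cells and one kit, so hybridomas will be tested before ranking.

Every line will be run with and without the reagents. Because bead ratios can mask dimming, whole-droplet intensity will be scored first:

Loss (%) = 100 × (first value − lowest later value) / first value.

Occupied droplets will be flagged above the median plus three standard deviations of their reagent-free counterparts, then checked for image-processing faults. Nearby empty droplets will measure photobleaching, and lactate-supplemented cell-free mix will test reagent effects. A diagnostic arm will test reversal with about 10 mM N-acetylcysteine, present during a 30-minute pretreatment and after encapsulation.

Each line's flagged proportion will be reported, with IgG coded as unmeasurable. Exclusion could make a line appear misleadingly low in lactate and possibly high in IgG. Unflagged secretor frequencies and rates will therefore be compared with reagent-free values, which will determine IgG rankings if flagging is frequent.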